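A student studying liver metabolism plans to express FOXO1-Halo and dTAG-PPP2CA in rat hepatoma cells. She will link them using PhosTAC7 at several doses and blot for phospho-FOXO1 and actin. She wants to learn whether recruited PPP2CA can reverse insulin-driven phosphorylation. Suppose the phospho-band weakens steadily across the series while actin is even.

**1. Would that pattern demonstrate dephosphorylation?**

No. The band reflects both how much FOXO1 is present and what share is phosphorylated, and even actin says nothing about the amount of FOXO1. In U2OS cells expressing dTAG-PPP2CA, the chloroalkane bridges PhosTAC7 and HDPIC progressively lower TFEB-Halo as their concentration increases, yet give none of the faster migration that marks its dephosphorylation. It isn't established that this extends to other fusions or cells, but a similar loss could produce her entire pattern.

**2. What should she do to find out?**

She should begin with cells expressing FOXO1-Halo but no tagged phosphatase, treating them with vehicle or her highest planned dose for the planned time. Both samples go on one blot for total FOXO1-Halo, where she measures every band and any smear against actin. A reduction shows depletion that is independent of phosphatase recruitment.

Next, she should run vehicle and the dose series in cells with active dTAG-PPP2CA and in cells with the inactive H118Q version. For each sample, she measures phosphorylated and total FOXO1-Halo and divides the first by the second. This ratio can reveal changes even at sites that don't alter mobility.

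Finally, she should credit the tagged enzyme only if a shift or reduced ratio needs both PhosTAC7 and active PPP2CA.

**3. If the target is depleted, is changing tags sure to work?**

Not for FOXO1. For TFEB, bromoTAG and dTAG bridged by BDPIC is the system to use, and it dephosphorylates the overexpressed protein in either tag orientation. For her protein in rat cells, that system is worth trying, and it needs the same validation. What she can rely on is that the ratio accounts for protein amount and the mutant tests the need for catalysis. She should retain Halo if it preserves FOXO1 and passes the controls, and otherwise retag and put the new pair through the same steps.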